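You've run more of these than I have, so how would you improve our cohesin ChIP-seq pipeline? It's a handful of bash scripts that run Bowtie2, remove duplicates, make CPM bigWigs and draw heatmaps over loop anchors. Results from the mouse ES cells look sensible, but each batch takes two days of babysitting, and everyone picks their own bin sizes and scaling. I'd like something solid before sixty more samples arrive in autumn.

I'd move to nf-core/chipseq, which supports Bowtie2, automates QC and resumes failed runs. If you have many custom steps, wrap your scripts in Snakemake instead.

1. Pin the pipeline version, containers, genome and blacklist, and use one sample sheet.
2. Keep shared settings in Git, such as 10 bp bins, CPM, 2 kb heatmap flanks and common colour limits.
3. Review duplication, fraction of reads in peaks, replicate agreement and enrichment at CTCF sites for every batch.
4. Script the heatmaps against one fixed anchor set, and test differences on counts with DiffBind.
5. Plot matched input and compare ChIP/input ratios at anchors and unbound control sites, since input alone can peak at CTCF sites and mimic weak binding.

Rerun an old batch before autumn to confirm that the results agree. If you expect global cohesin changes, plan spike-in chromatin now, because CPM can hide them.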